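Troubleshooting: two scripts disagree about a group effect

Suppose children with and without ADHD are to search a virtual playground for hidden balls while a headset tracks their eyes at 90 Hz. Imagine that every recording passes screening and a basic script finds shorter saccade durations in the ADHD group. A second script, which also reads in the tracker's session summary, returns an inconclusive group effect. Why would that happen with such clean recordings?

**What happens.** See whether the second script includes percent invalid samples as a predictor. When groups lose unequal amounts of data, that adjustment can turn a significant difference in saccade duration or amplitude into an inconclusive one. It happens even with most recordings missing about 1% or less and the poorest around 10%. Screening leaves this link between group and tracking quality in place.

**Why.** The cause is unsettled. One untested idea is that gaps break up or erase long saccades, making the more poorly tracked group appear to have shorter ones. Another is that restless children really make shorter saccades and also lose more samples, so adjustment takes away part of a true difference. Both predict the weakening, which therefore cannot tell you which is right.

**What to do.**

1. Express each child's invalid samples as a percentage of all samples, separately for every task.
2. Compare the groups' loss and see whether their ranges overlap. If amounts and patterns are alike, use the basic comparison.
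3. If loss differs, fit duration ~ group and duration ~ group + percent invalid to the same children. Enter the percentage as a continuous variable first.
4. Run both even if ADHD accounts for the extra loss. Gaps could affect the measurement whatever produces them.
5. Retain the adjusted fit even if its loss term is nonsignificant, as the group conclusion can change anyway.
6. Tabulate both group estimates with confidence intervals. Call the adjusted one a sensitivity analysis, because their relative accuracy is unknown.

**What to report.** When estimates and intervals are nearly identical, state that the difference holds after adjustment for total loss, a measure that leaves out gap timing. When the estimate drops substantially or turns inconclusive, or the loss ranges do not overlap, show both fits and state that this analysis cannot distinguish the group difference from tracking quality.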